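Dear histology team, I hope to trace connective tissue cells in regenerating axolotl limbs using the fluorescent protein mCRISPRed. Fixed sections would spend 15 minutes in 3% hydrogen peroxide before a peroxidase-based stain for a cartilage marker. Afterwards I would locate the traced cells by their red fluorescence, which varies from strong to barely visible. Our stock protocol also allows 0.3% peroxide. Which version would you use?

Trust neither yet. In solution, purified mCRISPRed loses about nine tenths of its fluorescence at 3% peroxide and about half at 0.3%. Fixed limb might fare better, but comparable dimming would erase your faintest cells.

Photograph two spare sections, give one 0.3% for 15 minutes and the other buffer, then wash and rephotograph with unchanged settings. Compare the cells still detectable and the fraction of background-subtracted signal retained. If these match, use 0.3% and confirm through one full stain. If peroxide costs signal, first try peroxide-free immunofluorescence, or photograph the reporter before blocking.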